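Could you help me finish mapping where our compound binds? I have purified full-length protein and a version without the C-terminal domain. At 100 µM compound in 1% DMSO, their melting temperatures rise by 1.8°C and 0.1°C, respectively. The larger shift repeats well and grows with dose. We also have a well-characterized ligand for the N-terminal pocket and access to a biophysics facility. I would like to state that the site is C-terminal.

Weak, nonspecific contact with one domain can stabilize a protein by a degree or two, repeatably and in proportion to dose. A detergent could thus produce everything you describe. Steps 1 and 4 below matter most.

1. Set up both proteins at about 7.5 µM in the same buffer with 1% DMSO. Give each replicate wells of vehicle, compound, known ligand, and the detergent CHAPS at 100 µM, far below its critical micelle concentration.

2. Include compound together with saturating known ligand. A shift beyond that of ligand alone suggests contact outside the N-terminal pocket, though that contact may be nonspecific.

3. Compute each melting shift as ΔTm = Tm(additive) − Tm(matched reference), with its uncertainty. If CHAPS tracks your compound across both proteins, the scans cannot establish a site. Support for this comparison is narrow and results differ between laboratories. Detergents can also lower Tm, so find out the direction and size in your system.

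4. Ask the facility for surface plasmon resonance, with your known ligand as the positive control. Use a twofold series from about 200 µM, solubility permitting, and fit R = Rmax × C/(Kd + C), where R is response and C is concentration. The one-site ceiling for Rmax is the immobilized protein response multiplied by compound molecular weight over protein molecular weight. A curve that keeps climbing, with an implausible Rmax, indicates nonspecific or very weak binding.

5. Measure stoichiometry by isothermal titration calorimetry, subtracting dilution heats. Faint, flat heats cannot exclude weak binding, since a sigmoid requires protein well above Kd.

6. Call the site C-terminal only if binding saturates, stoichiometry is sensible, and the constructs agree. If the compound resembles CHAPS and never saturates, write that the interaction depends on that domain, with no evidence of a specific site over the range tested. That outcome would neither prove a detergent-like mechanism nor rule out inhibition.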